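When has a reaction really stopped? In some single-nucleus sequencing assays, a DNA-cutting enzyme is quenched and the nuclei are washed. Yet adding more magnesium later raises the background, probably because leftover enzyme starts cutting again.

Crystallographers can be surprised without any enzyme. They separate a protein's paired form from its single form and refrigerate it, only for it to drift back into a mixture. Both samples are treated as finished while still able to change.

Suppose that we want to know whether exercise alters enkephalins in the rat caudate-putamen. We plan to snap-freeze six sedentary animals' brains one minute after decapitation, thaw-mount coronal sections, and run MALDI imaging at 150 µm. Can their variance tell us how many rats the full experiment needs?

These brains also go into storage still able to react, and such samples trade their starting material for products. Peptidases work until freezing and, like the sequencing enzyme, probably restart later, here on thawing. Enkephalins nearly vanish from this region, so we would be calculating animal numbers from remnants.

Snap-freezing even at one minute fails to preserve them. Before estimating any variance, inactivate the enzymes by heating each whole, fresh brain in a conductive stabilizer at 95 °C. Start at a fixed delay within one minute, finish the cycle, then freeze and store at −80 °C. The slight distortion is tolerable at 150 µm. Calculate group sizes from those brains, and prepare the full cohort identically.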